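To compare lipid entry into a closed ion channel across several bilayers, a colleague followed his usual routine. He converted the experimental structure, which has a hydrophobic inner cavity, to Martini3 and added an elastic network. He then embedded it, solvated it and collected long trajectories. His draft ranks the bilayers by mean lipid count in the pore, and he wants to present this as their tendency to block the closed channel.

The ranking needs a check on cavity water first. A pore that dewets in atomistic simulations can remain hydrated in Martini3, perhaps because the network holds its lining in place. A wet cavity may admit just a few headgroups in a composition-dependent way, while a dry one admits much more lipid regardless of bilayer.

Unless this state is known to stay hydrated, he should run every bilayer both wet and dry. To dry the cavity, he should remove its water and apply V = ½k(R − r)² to water beads within R of its centre, where r is their distance from that centre. Short runs will establish R and k that dry the cavity alone. Both conditions need backbone restraints near 1 kJ/mol/nm² to stay aligned with the sphere.

After tens of microseconds across independent builds, he should count water, headgroups and tails, and rank the bilayers within each condition. The ranking may vanish in the dry pore. Support comes from only one channel, so he should check against atomistic runs before calling either condition closed.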